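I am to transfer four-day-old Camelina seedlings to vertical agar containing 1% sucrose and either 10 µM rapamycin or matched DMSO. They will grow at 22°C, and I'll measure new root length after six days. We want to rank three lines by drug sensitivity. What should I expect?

That leaves a long stretch when nobody is looking, and a response that comes and goes within it will barely register. A dye meant for mouse lung macrophages can appear briefly in other immune cells during allergen exposure, yet checks before and afterwards miss this.

My passing event could be the inhibition itself. Days of normal growth would dilute it, making all three lines look tolerant and alike.

In Arabidopsis on plates, this dose can stop working within two days, possibly by precipitating. For Camelina that's only a suspicion, so I'll mark tips at transfer and every 24 hours, then divide each day's mean growth by that of the same line's DMSO control that day. If the ratios hold steady, totals will do. If they climb towards 1, I'll rank the lines over one shared early window, while the drug still acts.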